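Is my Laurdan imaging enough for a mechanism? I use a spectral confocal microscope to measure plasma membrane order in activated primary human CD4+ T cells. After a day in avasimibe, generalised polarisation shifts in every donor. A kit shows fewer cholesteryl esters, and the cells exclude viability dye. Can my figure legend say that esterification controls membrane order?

Not yet, because Laurdan cannot tell which lipid changed. Avasimibe also reduces glucosylceramide synthase activity in such cells, depleting hexosylceramide and increasing ceramide much as D-PDMP does. Whether this alters order is untested, so quantify both in plasma membrane fractions. Next, image vehicle, avasimibe, pactimibe and eliglustat samples together, matching ester loss between avasimibe and pactimibe. Keep your legend if pactimibe reproduces the shift without changing sphingolipids. If only eliglustat, a selective synthase inhibitor, reproduces it, suspect the synthase. Agreement with D-PDMP alone is inconclusive, given its own side effects.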